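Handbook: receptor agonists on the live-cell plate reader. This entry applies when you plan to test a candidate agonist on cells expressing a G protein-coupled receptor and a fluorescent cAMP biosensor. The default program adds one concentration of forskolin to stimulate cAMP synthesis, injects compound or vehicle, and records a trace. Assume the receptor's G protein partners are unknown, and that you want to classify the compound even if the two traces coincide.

Coinciding traces show only that net cAMP is unchanged. With a transcriptional cAMP reporter in HEK293T cells at 5 µM forskolin, the ADGRA3 C-terminal fragment looks nearly silent because its Gs and Gi/o effects cancel. Whether agonist responses on a direct sensor cancel so fully is unsettled. If they do, the default program would miss real agonists.

1. Titrate receptor DNA at 0, 5 and 50 µM forskolin initially, with compound and vehicle, because one condition can conceal a response. Keep timing and format identical.
2. Duplicate the layout with pertussis toxin S1 plasmid. This uncouples Gi/o except Gz, leaving any Gs stimulation easier to see.
3. Divide by empty-vector wells with matching total DNA and treatment, to account for receptor-independent effects.
4. Verify surface expression and run known Gs and Gi receptors, so that a negative result means something.
5. If the compound's effect reverses or S1 reveals a rise, treat the flat trace as masking. Keep the compound, and confirm by comparing Gs knockout with parental cells at 5 µM.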